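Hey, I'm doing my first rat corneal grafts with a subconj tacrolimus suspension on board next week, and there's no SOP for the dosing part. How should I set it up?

I'd give one injection at the end of surgery, once the wound is sealed and the chamber has reformed. A reasonable pilot dose is 5 µL at 20 mg/mL, or 100 µg, but duration depends on your formulation, so treat that as a starting point. A compact depot can deliver more to the cornea than a large, dilute bleb, possibly because less is lost to conjunctival vessels and lymphatics. That is uncertain for tacrolimus, so use 10 to 20 µL for the same dose if your mock doses are inconsistent.

1. Prepare the suspension aseptically, for example in saline with 0.5% carboxymethylcellulose and 0.05% polysorbate 80. Don't sterile filter it, because that removes the drug. Weigh the powder in a containment enclosure.
2. This week, check that it passes a 30G needle and assay three mock doses if you can. Practise on cadavers, and confirm that your animal approval covers the dosing.
3. Resuspend and load immediately before each eye, using a 10 or 25 µL Hamilton syringe.
4. Lift the superior bulbar conjunctiva, enter about 2 mm behind the limbus, and tunnel with the tip visible. Inject slowly, wait 20 to 30 seconds and pinch the track as you withdraw. Avoid pressing on the freshly sutured globe.
5. Record the bleb and any reflux, then give antibiotic ointment and your usual analgesia. Avoid steroid combinations, which would confound the result.
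6. Randomise allografts to drug or vehicle, and include a few syngeneic grafts to separate surgical failure from rejection. Mix groups across days so that your learning curve doesn't favour one.
7. Have a masked observer score opacity, oedema and vessels three times weekly for at least four weeks, after daily checks for the first few days. Untreated mismatched grafts commonly reject in about one to two weeks. Define rejection and technical exclusions, such as cataract, hyphaema or a flat chamber, beforehand.

Weigh the rats and photograph the depot at each visit. If it disappears early, move to weekly injections. Take EDTA whole blood around days 2 and 7, since tacrolimus partitions into red cells and a local dose can act systemically in a rat.

If the suspension isn't injecting reproducibly by next week, 0.03 to 0.1% drops several times daily are a workable fallback.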